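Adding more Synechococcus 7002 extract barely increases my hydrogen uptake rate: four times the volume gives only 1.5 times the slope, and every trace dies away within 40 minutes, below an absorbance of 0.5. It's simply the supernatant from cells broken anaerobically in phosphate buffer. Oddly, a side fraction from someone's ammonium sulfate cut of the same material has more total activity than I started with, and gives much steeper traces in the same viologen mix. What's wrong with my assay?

Your crude supernatant most likely contains something that reoxidizes the viologen, which the ammonium sulfate cut removed. Adding extract then adds both hydrogenase and a competing electron sink, and the trace flattens when the two balance. The apparent gain in total activity means the crude assay was reading low.

I'd suspect nitrate first if you grow in A+ medium, which contains about 12 mM. Cyanobacterial nitrate and nitrite reductases both accept electrons from reduced viologen, and cellular metabolites can add to the drain. Wash the cells twice in nitrate-free buffer with about 0.3 M NaCl, then desalt the extract on anaerobic G-25. Equilibrate the column thoroughly with oxygen-free buffer, or you'll exchange one oxidant for another.

Desalted extract can still fade, so add fresh reduced glutathione to 2.5 mM after the column. It can raise and sustain the rate, probably by helping keep the enzyme reduced, whereas oxidized stocks inhibit. To check that it helps in your strain, keep a portion without it and run a glutathione-only blank.

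The quickest test for a sink is to reduce some dye to an absorbance near 0.8 with a little dithionite, leaving no excess, under argon. Add crude extract, desalted extract, the ammonium sulfate fraction or buffer to separate cuvettes. Bleaching by the crude extract alone indicates a sink that depends on a small molecule. If bleaching depends on light, residual thylakoids are probably making oxygen, so work in dim light and spin them out at 100,000 g for an hour.

The next candidate is a reversible inhibitor. Assay the crude extract and the good fraction separately and together. A combined rate well below the sum, without bleaching in the first test, points to inhibition. Desalting should cure that too if the inhibitor is small. Also add a matching amount of ammonium sulfate to one crude assay, in case the salt itself is stimulating activity.

If you're using methyl viologen, equilibrium may contribute to the plateau, because hydrogen reduces it only partly at neutral pH. Use 1 to 2 mM benzyl viologen at pH 8 under pure hydrogen.

Should desalting plus glutathione fail, adopt your colleague's cut as the standard first step. Either way, take the steepest slope after any lag, subtract a blank without hydrogen, and confirm that doubling the extract doubles the rate.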